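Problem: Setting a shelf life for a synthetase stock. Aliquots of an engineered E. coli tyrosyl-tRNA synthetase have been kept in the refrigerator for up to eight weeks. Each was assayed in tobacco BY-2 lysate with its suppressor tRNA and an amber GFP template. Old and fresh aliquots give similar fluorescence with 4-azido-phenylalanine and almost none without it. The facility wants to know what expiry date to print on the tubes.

Remedy: Before assigning a date, find out what a completely dead aliquot would score. BY-2 lysate can make reporter from this analogue and tRNA alone, apparently using its own synthetases. A spoiled stock could therefore pass indefinitely.

Run each aliquot in replicate complete reactions (C), alongside reactions with storage buffer replacing the enzyme (H), a GFP reference without the amber codon (R), and a template-free blank. Keep the analogue-free wells too. Subtract the blank from everything, then plot (C − H)/R against storage time. An aliquot shows activity only when C reproducibly exceeds H.

If even fresh enzyme matches H, the assay cannot support any expiry date. When both readings are near R, reduce the analogue or tRNA template and try again. Compare old and fresh stocks across dilutions that include zero enzyme, because the gain at one dose is not a catalytic rate.

Evidence for host charging is limited and the enzyme responsible is unknown, so measure H again whenever the lysate lot changes.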